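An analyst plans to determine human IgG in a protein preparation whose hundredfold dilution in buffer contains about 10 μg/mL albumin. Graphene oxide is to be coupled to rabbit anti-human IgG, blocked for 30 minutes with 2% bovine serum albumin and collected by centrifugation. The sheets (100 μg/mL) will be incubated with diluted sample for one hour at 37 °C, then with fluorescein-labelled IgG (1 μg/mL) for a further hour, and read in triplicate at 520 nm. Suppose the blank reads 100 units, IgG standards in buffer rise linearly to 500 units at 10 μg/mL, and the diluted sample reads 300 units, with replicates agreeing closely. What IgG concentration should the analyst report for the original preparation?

The analyst should report about 500 μg/mL (0.5 mg/mL) IgG. Sample IgG occupies antibody sites, leaving more labelled IgG free and unquenched by the graphene oxide. The standards rise by 40 units per μg/mL, so the diluted sample contains (300 − 100)/40 = 5 μg/mL, in the middle of the linear range.

Albumin could inflate the reading if it coated the sheets and kept labelled IgG off. However, the sheets have already been blocked with 20 mg/mL albumin, about 2,000 times the sample's concentration, and the standards use the same blocked sheets. Another 10 μg/mL should change very little. Multiplying by the hundredfold dilution therefore gives 500 μg/mL.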